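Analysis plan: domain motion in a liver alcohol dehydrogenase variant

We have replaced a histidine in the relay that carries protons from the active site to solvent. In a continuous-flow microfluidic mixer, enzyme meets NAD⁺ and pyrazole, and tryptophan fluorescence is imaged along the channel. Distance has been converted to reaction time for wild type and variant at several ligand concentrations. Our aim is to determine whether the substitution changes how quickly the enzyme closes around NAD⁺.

We will not assign the pyrazole plateau to closure. Bound pyrazole must lose a proton and form an adduct, first-order chemistry that this substitution may slow and extra pyrazole cannot accelerate. We will therefore repeat both enzymes' fluorescence series with trifluoroethanol, which forms no adduct, and caprate, which is already ionized. Closing and reopening constants will come from globally fitting the fastest trap's curves. Provided closure precedes trap binding, those constants must serve every trap, so a slowdown peculiar to pyrazole implicates its chemistry. Estimates will be labeled model-dependent, since even the fastest trap may partly limit the rate.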